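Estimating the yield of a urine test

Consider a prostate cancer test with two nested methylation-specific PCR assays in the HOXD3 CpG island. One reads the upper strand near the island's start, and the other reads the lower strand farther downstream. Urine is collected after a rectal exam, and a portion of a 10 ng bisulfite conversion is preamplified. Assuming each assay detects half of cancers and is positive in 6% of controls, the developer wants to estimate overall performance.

The decisive detail is the small input. A portion of 10 ng holds few tumor copies, and fragmentation and conversion divide these into separate templates for the two assays. Even a fully methylated island can thus register in just one. Nesting cannot restore missing molecules, and a rectal exam does not guarantee their presence. Assuming redundancy will usually understate the yield.

For detection proportions a and b, calculate the independent union U = a + b − ab. Then forecast M + k(U − M), taking M as the larger proportion and k near 0.7 to reflect shared shedding. In this example, U is 75% and forecast sensitivity is about 68%. Controls follow the same arithmetic, with false positives rising from 6% to about 10%.

In practice, accept either amplification and count the island once. Since k is poorly established and varies among pairs, measure the combined proportion C in pilot urines and calculate k = (C − M)/(U − M). Weigh the added cases against the added false positives, then confirm that the panel threshold still meets its specificity target.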